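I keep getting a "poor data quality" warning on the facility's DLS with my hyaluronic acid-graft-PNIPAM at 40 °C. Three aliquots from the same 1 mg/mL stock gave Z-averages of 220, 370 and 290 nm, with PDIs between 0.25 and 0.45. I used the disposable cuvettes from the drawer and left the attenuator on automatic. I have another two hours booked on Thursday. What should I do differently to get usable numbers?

Your polymer is most likely still aggregating while you measure. At 40 °C the PNIPAM grafts associate, and the size depends on concentration, heating rate and time spent hot. On Thursday, use a more dilute sample and give every aliquot the same thermal history.

Incomplete dissolution and dust are the next suspects, so let the stock mix gently overnight in the cold. Prepare 0.1 and 0.3 mg/mL in filtered solvent, and pass them through a 0.45 µm low-binding filter while cold, or a 1 µm one if they resist. Keep the salt identical throughout. If you are using pure water, try 10 mM NaCl to screen the hyaluronate charge, bearing in mind that PBS encourages aggregation. Disposable cuvettes are fine if they are unscratched, rinsed with filtered solvent and capped. Leave the attenuator on automatic.

Spend the first 15 minutes measuring at 25 °C. Weak, broad signals are normal for dissolved chains, but large count rate spikes suggest dust or undissolved gel. Then preheat the holder to 40 °C and test each dilution, waiting 15 minutes before taking three readings. Use the remaining time for two fresh aliquots of the better one. Check for bubbles before reading, since cold solutions release gas as they warm.

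Open the quality report to see what triggered the warning. Steadily rising size means continuing aggregation, so dilute further or reduce the salt. Erratic spikes with a raised correlation tail suggest dust or large clumps, so refilter cold. A low intercept in a cloudy sample suggests multiple scattering, which also needs dilution. Low counts with the attenuator fully open mean you need more material.

Aim for aliquots agreeing within about 10%, with PDIs below 0.3. If the results repeat but stay broad, the assemblies are probably just polydisperse, so report the intensity distribution with your heating protocol. If they never settle, report size against time at 40 °C.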